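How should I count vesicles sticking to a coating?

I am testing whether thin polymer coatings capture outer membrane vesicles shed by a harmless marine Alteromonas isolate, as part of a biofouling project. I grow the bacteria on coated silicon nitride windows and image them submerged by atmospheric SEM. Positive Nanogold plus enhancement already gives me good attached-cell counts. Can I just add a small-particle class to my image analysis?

The usual route is to segment the gold-labeled images, but that label leaves vesicles too indistinct for dependable counting. A coating could look clean while holding plenty. Add a heavy-metal membrane counterstain first.

Move fixed, gold-enhanced dishes into 0.15 M cacodylate with 2 mM calcium chloride at pH 7.4. Under a fume hood, treat for 20 minutes with 2% osmium tetroxide and 1.5% potassium ferricyanide in this buffer. Bridge with filtered 1% thiocarbohydrazide for 20 minutes, then deposit more metal using 2% aqueous osmium tetroxide for 30 minutes. Soak in 2% uranyl acetate overnight at 4 °C and end with 0.4% lead citrate for 2 minutes. Every stain needs water washes afterward. Use 30 kV and approximately 10 mg/mL glucose for imaging.

This recipe rests on qualitative evidence from a different bacterium, so try purified vesicles with and without it. Also stain each coating with medium alone, because precipitates or stained polymer could fool your classifier. Then express captured vesicles per 100 µm² and per attached cell.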